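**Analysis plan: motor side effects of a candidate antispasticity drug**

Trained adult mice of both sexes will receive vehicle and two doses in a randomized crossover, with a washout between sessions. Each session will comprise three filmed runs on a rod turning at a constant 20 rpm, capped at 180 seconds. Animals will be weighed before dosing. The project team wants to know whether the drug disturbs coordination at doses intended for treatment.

**Rationale.** A drug that lowers muscle tone may shorten clinging without altering stepping. Fall latency alone would make this look like incoordination, whereas ending runs when clinging begins could make an active dose look harmless.

**Outcomes.** Runs will continue until a fall or the cap. A blinded scorer will log the first complete revolution spent hanging on, the number of such revolutions and the finish time. Walking time will extend to that first revolution, or to the finish if there is none. Remaining time will equal total minus walking time. Capped and rotation-free runs will be flagged.

**Analysis.** All three times and the counts will be modeled by dose, sex, period and run, with repeated measures on each mouse. Each mean drug-minus-vehicle difference in total time will be presented as the sum of its two components. If remaining time is frequently zero, intervals will come from resampling mice with all their sessions. Frequent capping will prompt an additional, faster speed.

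**Interpretation.** Reduced walking time will be considered compatible with incoordination. A loss concentrated afterward, with fewer revolutions, will suggest reduced capacity or willingness to hang on and will trigger grip testing. Walking will be declared spared only if its interval excludes a prespecified meaningful loss.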